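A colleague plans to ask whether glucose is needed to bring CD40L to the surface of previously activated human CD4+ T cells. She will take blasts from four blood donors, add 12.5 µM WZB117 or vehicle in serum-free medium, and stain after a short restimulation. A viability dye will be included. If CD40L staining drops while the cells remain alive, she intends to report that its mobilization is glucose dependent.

The main weakness is that living cells need not be respiring normally. In short, serum-free work on this cell type, WZB117 suppresses oxygen consumption even at 1 µM, and it takes 100 µM to abolish glycolysis. At her dose she should expect a partial glycolytic block together with reduced respiration, and either could explain weaker staining. Results are not uniform across laboratories, so she should establish the pattern in her own blasts before staining anything.

She should first plate them in flux medium supplemented with 1 mM glutamine and free of glucose, serum and bicarbonate, and read basal oxygen consumption and acidification. Next she should inject vehicle or the drug at 1, 5, 12.5, 25, 50 and 100 µM, each into its own wells, and read for 24 minutes. Glucose then goes in to 1 g/L. A final injection of 2-deoxyglucose to 4.5 g/L confirms that the resulting acidification comes from glycolysis.

Every comparison should be with vehicle at the same time point. Oxygen readings taken before glucose deserve the most weight, because a decline there cannot be blamed on blocked glucose entry. Readings above vehicle after glucose are acceptable, since glucose normally damps respiration and a selective blocker would prevent that.

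She can use a dose that largely eliminates the acidification response, keeps the cells viable, and leaves oxygen consumption level with vehicle before glucose and no lower after it. She should confirm this under her restimulation conditions, remembering that it does not exclude other off-target effects.

There may be no such dose, and changing compounds is no guarantee. STF-31, for instance, spares respiration in this setting but leaves glycolysis running at up to 100 µM.

I recommend holding the claim until the titration is done. If no dose passes, she should try measuring CD40L after glucose withdrawal and add-back.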